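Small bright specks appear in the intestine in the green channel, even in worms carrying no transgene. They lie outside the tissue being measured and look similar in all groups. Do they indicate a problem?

No, those are almost certainly gut granules, the lysosome-related organelles that autofluoresce in normal C. elegans intestine. Seeing them in worms without a transgene confirms that they aren't coming from your reporter.

Since they lie outside your tissue and look similar across groups, carry on as you are. Just keep both your measurement and background regions clear of the intestine, and compare animals of the same age, because gut autofluorescence increases as worms get older. If it ever intrudes on a measurement, a narrow band-pass GFP emission filter will exclude more of it than a long-pass filter.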